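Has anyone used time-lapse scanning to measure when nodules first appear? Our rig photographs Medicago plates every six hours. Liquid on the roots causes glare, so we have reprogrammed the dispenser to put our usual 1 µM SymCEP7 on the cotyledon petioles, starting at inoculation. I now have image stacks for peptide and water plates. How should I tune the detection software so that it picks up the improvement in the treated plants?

Don't tune it to find an improvement, because accurate software should show later and fewer nodules here. That concentration suits roots but inhibits nodulation through petioles, probably because more peptide reaches the shoot receptor. The stimulating range there is 10 pM to 10 nM, and even 100 nM gives no detectable gain.

Validate detection against blinded manual counts. Then have the dispenser deliver water and a tenfold series spanning 1 pM to 1 µM, keeping your start time. Compare every level individually with water, and use 10 nM as your positive reference.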